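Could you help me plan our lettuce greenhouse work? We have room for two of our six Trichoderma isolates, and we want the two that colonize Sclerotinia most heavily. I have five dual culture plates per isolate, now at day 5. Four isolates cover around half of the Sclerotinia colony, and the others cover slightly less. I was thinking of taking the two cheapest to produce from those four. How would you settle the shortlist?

A shortlist drawn from those percentages could discard your heaviest colonizer. An isolate may build denser mycelium over the same area or advance along the agar under the host. How much this happens with Sclerotinia is uncertain, so keep all six in contention and section spare plates if you have any.

Today, photograph the plates and note sporulation. Then take all mycelium within each Sclerotinia outline, from the overgrowth right down to the agar. Weigh, freeze and homogenize each sample, and extract a weighed portion.

Use absolute qPCR with Trichoderma-specific primers against a target that is single-copy in every isolate. Check that Sclerotinia alone gives no signal. Read copies per reaction from a tenfold standard series, then multiply by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).

Rank the isolates by mean log10 copies per colony, where a gap of 0.3 is about twofold. Let cost decide between those that plate variation leaves indistinguishable. The greenhouse work must still establish whether your choices protect lettuce.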